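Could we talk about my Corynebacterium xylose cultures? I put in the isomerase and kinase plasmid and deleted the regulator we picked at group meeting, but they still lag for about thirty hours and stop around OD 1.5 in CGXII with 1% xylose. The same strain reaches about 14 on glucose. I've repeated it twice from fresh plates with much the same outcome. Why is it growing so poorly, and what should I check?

My best bet is weak xylose isomerase or kinase activity, with uptake next. Glucose growth shows that the strain and medium are basically sound, and 1% xylose should support several times your OD.

- Check expression first. Sequence the plasmid from a xylose culture, confirm induction if needed (typically 1 mM IPTG for tac), and assay both enzymes in extracts against an empty-vector control. If activity is low, improve the ribosome binding sites or try Xanthomonas campestris xylA with the native xylB, an established pairing.

- Uptake may be limiting. Compare 1%, 2% and 4% xylose, since faster growth at higher concentrations points to transport or the isomerase's low affinity. If enzyme activity is good, express iolT1 or E. coli xylE.

- The deletion may be unhelpful. Run the parent with the same plasmid alongside. Deleting iolR should improve uptake through IolT1, but another regulator could have a cost that glucose hides.

- Something may be accumulating. Measure final pH, residual xylose and, if possible, xylitol, which is inhibitory. Acidification calls for checking the MOPS and aeration.

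For the next run, induce the preculture in CGXII with glucose plus xylose, wash, and inoculate baffled flasks at OD 0.5 to 1. Include a no-sugar control, because some of that 1.5 could be carryover. If growth stays slow, passage on xylose for a few weeks and sequence faster isolates.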